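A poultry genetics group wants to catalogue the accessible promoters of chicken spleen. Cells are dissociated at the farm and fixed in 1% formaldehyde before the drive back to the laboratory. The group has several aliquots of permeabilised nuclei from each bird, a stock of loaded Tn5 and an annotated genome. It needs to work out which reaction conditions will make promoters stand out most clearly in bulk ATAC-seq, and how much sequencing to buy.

The standard choice is tagmentation at 37 °C, but that setting suits native chromatin and can sacrifice promoter signal after crosslinking. A better choice follows from tracing where reads originate.

Each read marks a Tn5 insertion in a promoter, another open element, nuclear background or mitochondrial DNA. Promoters are visible to the extent that they rise above background. We therefore align coverage on all transcription start sites (TSSs) and define E = peak aggregate coverage near TSSs / coverage 2 kb away.

Temperature redistributes insertions. Going to 55 °C reduces E in native nuclei, yet multiplies it by about 1.5 in fixed nuclei. Crosslinks might hold chromatin together in the heat, although that explanation is untested. For a promoter catalogue from fixed cells, 55 °C is thus the starting point.

Next, let F be the fraction of nuclear reads in peaks. F combines promoters, which gain, with enhancers, which lose slightly, so it can stay nearly flat while E improves. It cannot settle the choice alone. Calculate it on pooled peaks, since each library's own peaks depend on depth.

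Finally, if a fraction m of T reads is mitochondrial, only N = T(1 − m) are nuclear. Buy at least N/(1 − m). Expect m near one half, with more in the hotter reaction.

The procedure follows.

1. Suspend 20,000 nuclei in 6.6 µL PBS with 0.04% BSA.
2. Add 10 µL 2× Omni buffer, 0.2 µL each of 1% digitonin and 10% Tween-20, 2 µL water and 1 µL Tn5.
3. Hold at 55 °C for 30 minutes, unshaken.
4. Add 60 µL of 10 mM Tris, pH 8.5, containing 0.067% SDS and 1.33 mg/mL proteinase K.
5. Incubate for 15 hours at 65 °C and 1,000 rpm, then purify.

The evidence is narrow and comes from human cells. Compare E, F, m and promoter coverage at both temperatures on spare chicken aliquots, then use one setting for every bird.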